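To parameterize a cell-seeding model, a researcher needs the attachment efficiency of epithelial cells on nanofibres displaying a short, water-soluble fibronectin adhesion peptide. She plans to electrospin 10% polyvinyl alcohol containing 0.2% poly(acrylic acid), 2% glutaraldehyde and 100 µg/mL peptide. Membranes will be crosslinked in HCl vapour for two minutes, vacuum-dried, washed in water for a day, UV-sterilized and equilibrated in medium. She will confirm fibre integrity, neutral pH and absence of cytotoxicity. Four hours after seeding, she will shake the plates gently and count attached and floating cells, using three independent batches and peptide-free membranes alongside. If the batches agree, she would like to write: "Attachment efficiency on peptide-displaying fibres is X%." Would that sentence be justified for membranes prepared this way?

If the fibres display the peptide, she should see reproducible attachment above that on peptide-free membranes. Her integrity, pH and toxicity checks cover collapsed fibres, residual acid and harmful glutaraldehyde, while counting both attached and floating cells accounts for variation in seeding.

Could the batches agree just as well with little peptide left? That depends on what holds it in place. Under HCl vapour, glutaraldehyde readily forms acetals with the hydroxyls of polyvinyl alcohol. Anchoring the peptide would rely mainly on its amines, which are protonated and poorly reactive in acid. The peptide is also only about 0.1% of the polymer mass, so hydroxyls vastly outnumber those amines, and any simple imines that form can hydrolyse. Poly(acrylic acid) will not form amides with it under these conditions without activation.

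The fibres can therefore crosslink well while leaving the peptide largely untethered. They then swell in water for a day, and a short, soluble peptide has only a fraction of a micrometre to travel to escape. Some may remain, but substantial loss is the reasonable expectation, and whatever is trapped inside is unavailable to cells.

Such membranes would pass all her checks, and cells lodged in the mesh or bound to adsorbed protein could withstand gentle shaking and give a consistent percentage. A clear excess over the peptide-free membranes would support a peptide effect, but her criterion requires only batch agreement. She could thus enter the attachment efficiency of essentially bare fibres into her model.

The sentence would not be justified on that basis. She should couple the peptide covalently after crosslinking, for example by carbodiimide activation of the poly(acrylic acid), and confirm that it is present at the surface after the full wash. She can then report X% alongside the value for identically treated peptide-free membranes.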